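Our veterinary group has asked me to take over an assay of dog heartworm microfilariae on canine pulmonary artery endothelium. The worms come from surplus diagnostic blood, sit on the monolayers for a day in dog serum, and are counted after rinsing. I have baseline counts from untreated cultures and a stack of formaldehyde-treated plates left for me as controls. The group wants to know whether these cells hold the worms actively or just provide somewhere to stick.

I need cells that have stopped working but still offer their usual surface, and I can't assume those plates qualify. With Brugia on umbilical vein endothelium, fixation can boost adherence tenfold or more, while azide leaves it near live levels. Such a boost could conceal a real need for activity. The evidence is narrow and varies among laboratories, so I must compare both treatments in heartworm and lung cells.

First, I'll titrate sodium azide into the millimolar range, looking for the lowest dose that inactivates the cells and leaves them confluent. Treatment will last two hours at 37°C, followed by five washes in warm phosphate-buffered saline.

Next comes the check everything rests on. I'll assess metabolism and coverage in spare wells after washing and 24 hours later. Azide can wear off, and recovered cells would just be a second live arm. I'll also watch for sluggish worms, which could signal carryover.

Every run gets live cells, azide-treated cells and coated empty wells, the last to reveal damaged worms sticking to plastic. All get the same serum, handled identically, because complement can promote attachment. Freshly fixed wells will address the separate question of surface modification. I'll pilot a worm dose that clears background on live cells yet allows a tenfold rise to be counted with plenty of worms still free.

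Before starting, I'll choose an equivalence margin and plan enough independent runs for the azide comparison. Each run gives d = ln(treated/live). Across n runs, my 90% interval is exp[mean(d) ± t × SD(d)/√n], with n − 1 degrees of freedom.

I'll call metabolism unnecessary only if the azide interval fits within that margin. A drop with intact monolayers and healthy worms would implicate activity. An increase restricted to fixed wells would implicate the fixative.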